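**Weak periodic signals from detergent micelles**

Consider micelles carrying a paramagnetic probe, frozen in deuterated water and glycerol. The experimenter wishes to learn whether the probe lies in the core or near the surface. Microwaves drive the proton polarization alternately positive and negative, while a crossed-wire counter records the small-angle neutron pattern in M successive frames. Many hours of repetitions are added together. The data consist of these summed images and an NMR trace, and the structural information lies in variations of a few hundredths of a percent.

At this precision the counter cannot be presumed steady. Its pixels may vary in synchrony with the framing by somewhat under 0.1%, with a phase that progresses from row to row. Where direct beam escapes the stop, this variation resembles a change in transmission and propagates along the wires to low Q. Subtraction of the cycle mean, although it eliminates static scattering, leaves the variation untouched. Two rules follow: subtract the time-dependent part of a blank, and avoid normalizing to a beam spot.

**Measurement.** Leakage is first located on the image and minimized. Matched solvent is then counted to a precision like the sample's, with no change in microwave cycle, trigger, framing, geometry or beamstop. Any spot modulation is judged against the true transmission change, which for 3 mm of 94% deuterated material is ΔT/T ≈ 0.1ΔP, with ΔP the bulk polarization change from NMR.

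**Reduction.** Both datasets are brought to a common scale, and three quantities are found for each, with k numbering the frames and brackets denoting their mean:

Z(Q,k) = I(Q,k) − ⟨I(Q)⟩

C(Q) = (2/M)ΣZ cos(2πk/M)

S(Q) = (2/M)ΣZ sin(2πk/M)

The corrected signal is the pair C(micelles) − C(blank) and S(micelles) − S(blank). Both members matter, since the instrumental term may lead or lag the physical one. Higher harmonics are admitted only when residuals justify them.

**Verification.** A pixel map of atan2(S,C), taken from bright regions or a strong incoherent scatterer, exposes the detector through evenly stepped rows. Radial averages from rows intersecting the spots should also match those from other strips if only isotropic scattering is present.

Because the correction presupposes identical detector behaviour in the two runs, the sample's Z is also fitted independently. The fit combines the micelle model, NMR-constrained polarization-dependent incoherent scattering, and a smooth Q- and time-dependent background. Divergence between the methods measures systematic uncertainty.

These magnitudes rest on one counter and must be measured locally. Subtraction may be omitted when the blank's modulation is shown to be negligible.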